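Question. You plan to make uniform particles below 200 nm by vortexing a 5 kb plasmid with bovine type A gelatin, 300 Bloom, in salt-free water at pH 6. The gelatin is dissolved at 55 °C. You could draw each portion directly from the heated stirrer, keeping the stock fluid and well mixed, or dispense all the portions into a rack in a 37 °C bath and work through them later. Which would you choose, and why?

Model answer. Weak attraction between the partners is an obvious concern, but type A gelatin is positively charged at pH 6, and there is no salt to screen it from the DNA.

The important difference is that one route lets the conditions for dissolving an ingredient become the conditions for assembling the product. A polymer's shape depends on temperature, and its shape on meeting a partner can govern how the two pack. What dissolves it best may therefore assemble it badly.

Here, gelatin from the stirrer would reach the plasmid hot. With porcine type A gelatin at 100:1 by weight, mixing at 55 °C gives particles over twice as large as mixing at 37 °C, and much less uniform. An unproven explanation is that tight packing needs helices that disappear above roughly 40 °C. For bovine gelatin this is only a suspicion, but the first route could lead us to reject a usable material.

I would choose the rack, so that the gelatin is dissolved hot but cooled before use. Equilibrate the plasmid, at 100 µg/mL, in the same bath, add it to an equal volume of gelatin, and vortex at maximum speed for one minute. Because this gelatin is different, settle the choice by measuring diameter and polydispersity after mixing at 23, 37 and 55 °C. Then screen ratios from 20:1 to 100:1 at the best temperature, which I expect to be one of the cooler two.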